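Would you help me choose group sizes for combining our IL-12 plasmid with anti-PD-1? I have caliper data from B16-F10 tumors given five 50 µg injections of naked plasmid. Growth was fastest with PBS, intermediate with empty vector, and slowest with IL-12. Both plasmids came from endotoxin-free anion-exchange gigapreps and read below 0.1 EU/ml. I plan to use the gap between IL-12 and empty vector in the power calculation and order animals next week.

Re-estimate that gap with repurified DNA before ordering. Your empty vector's activity may come from a bacterial immunostimulant that survives the kit and escapes the endotoxin assay. It could narrow the gap or act as a hidden adjuvant for IL-12 and anti-PD-1, so don't accept it as fixed CpG background.

Treat both plasmids identically, using endotoxin-free reagents, and save some unextracted vector.

1. Combine Triton X-114 with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C. Retain the bottom detergent layer without the cloudy interface. Complete three rounds and store at 4°C.
2. Bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex in 0.03 volumes of the detergent and leave on ice for 15 minutes.
4. Incubate for ten minutes at 37°C. Centrifuge for two minutes at 400 × g at room temperature, because cold remixes the phases.
5. Move the top phase to a new tube and repeat steps 3 and 4 until you have done three extractions.
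6. Add 0.7 volumes of room-temperature isopropanol to the final top phase, pellet, and wash with cold 70% ethanol. Allow one to two days in TE at 4°C for dissolving, then dilute in PBS.

Next, pilot PBS, unextracted vector, extracted vector from that batch, and extracted IL-12 plasmid, matching dose and supercoiled fraction. Judge by growth curves, as survival may conceal the artifact. If extraction removes the vector's delay, contamination is implicated. Otherwise, investigate DNA sensing. This check matters because the evidence is thin and the contaminant unknown.

Base your power calculation on the variability in the extracted groups and the smallest added benefit worth detecting. Cross both extracted plasmids with anti-PD-1 or isotype antibody, since even clean vector may be mildly stimulatory.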